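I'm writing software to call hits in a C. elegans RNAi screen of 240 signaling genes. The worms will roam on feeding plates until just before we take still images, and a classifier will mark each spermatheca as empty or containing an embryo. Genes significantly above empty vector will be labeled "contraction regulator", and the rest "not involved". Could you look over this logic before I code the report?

Keep the first label, but change the second. Even a perfect classifier would pass over gpb-2, whose knockdown gives ordinary occupancy in roaming worms while about half its transits fail in immobilized ones. Others among your 240 could do the same. Add an input for ovulation movies from immobilized young adults, and compare each gene's fraction of failed transits with identically mounted controls. Have the program report movie-only hits as "defective under immobilization", reserve "no defect detected" for genes normal in both assays, and return "unresolved" for normal stills without movies.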